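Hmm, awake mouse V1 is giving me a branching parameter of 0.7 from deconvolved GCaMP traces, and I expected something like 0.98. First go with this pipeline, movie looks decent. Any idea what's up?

My first bet is the time bin, in which case nothing may be wrong. The branching parameter is defined per step, and the familiar 0.98 comes from spikes in 4 ms bins, a timescale of about 200 ms. The same dynamics give about 0.85 at 30 Hz and 0.71 at 15 Hz. Calculate tau = -dt/ln(m) using your actual frame interval per plane, including any binning. If you get roughly 150 to a few hundred milliseconds, you're in the expected range.

If tau is still short, check these in order:

1. You may be using a one-step estimator. Regressing each frame on the previous one is biased low by subsampling and noise. Use multistep regression, for example the mrestimator Python package, on activity summed across cells. Fit an exponential with free amplitude and offset out to about two seconds, excluding lag zero.
2. Deconvolution noise may dominate the early lags. Plot the regression slopes against lag and look for a steep drop followed by a slower tail. If m rises when you omit the first two or three lags, fit the tail. Also check the frame rate and indicator decay setting, roughly 0.7 s for GCaMP6f or 1.25 to 1.5 s for GCaMP6s in Suite2p, since too long a decay can strip out real correlation.
3. You may have too few active cells. Multistep regression tolerates randomly missed spikes, but summing a fixed subset of neurons into slow frames can bias it low even with clean traces. Suspect this below roughly 100 cells, though the threshold in V1 may differ. Refit random subsets of increasing size, and if m keeps climbing, treat it as a probable lower bound and include all plausible neurons or use a larger field. When comparing mice, use one common count where m has levelled off.

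For the next run, aim for a few hundred cells and 20 to 30 minutes of spontaneous activity, as stimuli and running add their own timescales. If it still looks odd, simulate a network with known m, sample a fixed set of cells at your count and frame rate, add your indicator kinetics and noise, and see whether the pipeline recovers it. Don't switch to raw dF/F, which gives a reassuringly high m from indicator decay alone.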